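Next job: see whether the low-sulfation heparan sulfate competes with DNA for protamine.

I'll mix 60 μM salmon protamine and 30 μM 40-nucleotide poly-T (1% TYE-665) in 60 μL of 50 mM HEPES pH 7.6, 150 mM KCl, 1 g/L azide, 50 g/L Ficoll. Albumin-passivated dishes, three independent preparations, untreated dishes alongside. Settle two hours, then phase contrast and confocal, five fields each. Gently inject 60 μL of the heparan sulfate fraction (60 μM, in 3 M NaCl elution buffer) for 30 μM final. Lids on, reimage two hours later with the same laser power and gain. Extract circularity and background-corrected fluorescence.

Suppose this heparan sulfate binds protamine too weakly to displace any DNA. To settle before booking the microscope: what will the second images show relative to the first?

The first images should show settled, round, DNA-rich condensates, since protamine and poly-T are close to charge balance and 150 mM KCl allows strong association. The injection could disturb them, and doubling the volume will release a little material into the dilute phase. With such tightly associating partners, though, gentle addition of matched buffer should move a few droplets and leave most intact and bright.

The larger change comes from the elution buffer. Adding 60 μL of 3 M NaCl to 60 μL of sample gives 1.5 M NaCl plus 75 mM KCl, about ten times the starting salt. These condensates depend mainly on pairing between arginine and phosphate, which salt weakens. Arginine-rich complexes are relatively salt tolerant, but molar NaCl is enough to dissociate protamine even from long DNA, so a 40-nucleotide strand is unlikely to stay condensed. The dense salt solution will also sink onto the droplets before it mixes. Your untreated dishes get none of this salt, so they cannot separate its effect from that of the heparan sulfate.

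Even with no displacement by heparan sulfate, expect the second images to show condensates largely or completely dissolved. Phase contrast will be nearly empty, TYE-665 fluorescence will be diffuse, background-corrected intensity will collapse, and there may be too few objects to measure circularity. The untreated dishes will keep their droplets, making this look like strong competition. Before booking, exchange the fraction into your assay buffer, including Ficoll at the final step, and recheck its concentration. Compare it with a 60 μL injection of assay buffer, and include one dish given elution buffer alone to confirm the salt effect. After desalting, a noncompeting heparan sulfate should leave the droplets about as round and bright as those in the assay buffer control.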